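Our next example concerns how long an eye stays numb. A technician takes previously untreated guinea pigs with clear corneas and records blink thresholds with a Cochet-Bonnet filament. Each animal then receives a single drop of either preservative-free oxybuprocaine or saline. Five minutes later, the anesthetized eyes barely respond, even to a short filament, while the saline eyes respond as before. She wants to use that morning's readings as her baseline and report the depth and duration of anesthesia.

She can do exactly that. Recall when a guinea pig baseline does need to wait. Repeated dosing with 0.2% benzalkonium chloride plus scopolamine produces an injured, nearly numb cornea around day 10 and a hypersensitive one by about day 21. In that model, sensitivity reverses on its own, and the reversal can be confused with a drug effect.

Now look at what her animals received. They were untreated until this morning, and they had one drop containing no preservative. There is no ongoing chemical injury to move the baseline, so waiting three weeks would gain her nothing.

She should repeat the measurement at fixed intervals, say every five minutes, with the observer masked to treatment. Each time, she starts at 60 mm and shortens the filament by 5 mm until two of three touches evoke a blink. The largest fall from baseline gives the depth, within the instrument's range, and the time to recovery gives the duration. The saline group shows any effect of repeated handling. Here, numbness means that the anesthetic worked.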